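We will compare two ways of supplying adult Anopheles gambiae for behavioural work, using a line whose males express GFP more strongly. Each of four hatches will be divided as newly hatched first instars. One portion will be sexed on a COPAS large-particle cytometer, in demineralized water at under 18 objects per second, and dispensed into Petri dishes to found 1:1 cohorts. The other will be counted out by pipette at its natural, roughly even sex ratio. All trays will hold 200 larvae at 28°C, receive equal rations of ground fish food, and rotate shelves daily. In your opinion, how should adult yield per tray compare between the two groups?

Adult yield is the number of live larvae entering a tray multiplied by the fraction that survive to emergence, so any difference must arise in one of those terms. Both portions come from the same hatch and start with the same genetic background and egg history.

At counting, eggshell fragments or debris could be recorded as larvae, leaving sorted trays short. A 5% deficit would require ten false objects per tray, which is unlikely when objects are selected by size and fluorescence. At under 18 objects per second, coincident larvae should also be uncommon. An occasional sexing error changes the composition of a cohort but still supplies a larva that can become an adult.

Inside the instrument, pressure, shear or laser light could kill larvae or cause injuries that emerge at a later moult. However, the COPAS uses a wide channel at low pressure, first instars are small enough to pass lengthwise with ample clearance, and each crosses the beam in roughly a millisecond or less. The air jet diverts the unwanted stream, while selected larvae fall in drops of water. Brief exposure to demineralized water is well tolerated by these freshwater animals. Injury would have to remove roughly 10 to 20 extra larvae per tray to matter in practice, and these conditions are unlikely to be appreciably harsher than pipetting.

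On transfer, a few larvae could remain stranded on the Petri dishes, but rinsing readily recovers them. Thereafter, density, food and temperature are matched, so losses to larval death, cannibalism and failed emergence should be alike. Both groups are also about half female, leaving sex differences in survival or food demand almost no influence.

Adult yield per tray should therefore be about the same in the two groups. If survival were 85%, for example, both would give about 170 adults. Sorting should make the sex ratio more consistent between trays without appreciably reducing the total.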